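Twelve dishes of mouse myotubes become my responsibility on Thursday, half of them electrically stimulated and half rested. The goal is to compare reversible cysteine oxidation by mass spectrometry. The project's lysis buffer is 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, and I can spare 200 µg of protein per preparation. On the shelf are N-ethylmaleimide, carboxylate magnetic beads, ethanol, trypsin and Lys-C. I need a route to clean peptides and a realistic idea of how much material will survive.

I should put the lysates straight onto the beads at pH 6.0 and plan on SP3 capturing roughly 90% or more. Raising the pH to match a standard protocol would give up the acidity that protects thiols, to fix a binding problem I am unlikely to have. Like charges on beads and SDS-coated protein suggest heavy loss, but even pure albumin, so soluble when folded, binds well from this buffer. The likely reason, though it is not established, is that ethanol weakens detergent binding and aggregates denatured protein while the strong buffer screens charge.

1. I will lyse with 100 mM N-ethylmaleimide, leaving it out of the total-thiol controls. It need not be removed before binding. I will shear the DNA, which otherwise hinders capture, and incubate at 55 °C for 30 minutes.
2. I will mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl for five minutes.
3. Next comes 400 µl of absolute ethanol, making about 63%. After five minutes of shaking and two on the magnet, I will remove and save the liquid.
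4. The beads get two washes in 80% ethanol.
5. I will digest on the beads in 50 mM HEPES, pH 7.7, using trypsin and Lys-C at 1:100 by mass each, since the pair misses fewer cleavages than trypsin alone. I will collect the peptides, elute again and pool.

To confirm capture, I will calculate the saved liquid's concentration times its volume over the input mass, using standards made in the same mixture. Should much more than 10–20% appear unbound, my suspects are assay background, too little ethanol, too few beads and unsheared DNA, ahead of pH.

Peptide yield needs its own measurement. Ending with around 100 µg would not imply poor binding, because washing, digestion and elution all take a share.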